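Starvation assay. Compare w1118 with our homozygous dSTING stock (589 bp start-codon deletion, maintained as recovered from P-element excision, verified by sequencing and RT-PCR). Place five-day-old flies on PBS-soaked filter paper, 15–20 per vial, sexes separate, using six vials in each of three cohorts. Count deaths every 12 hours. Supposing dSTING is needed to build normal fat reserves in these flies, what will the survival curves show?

With water available from the paper, survival depends largely on how much fat and glycogen a fly has stored and how quickly it spends them. By five days, your flies have largely cleared their larval fat cells, so a failure to build reserves should be exposed.

The comparison does assume otherwise similar strains. P-element mobilisation can leave lesions elsewhere, which sequencing the locus and RT-PCR would miss, and your stock has not been backcrossed. A second lesion that happens to alter starvation survival strongly is unlikely. Ordinary background differences from w1118 are more plausible and could widen or narrow the gap. To erase it, though, they would have to favour the mutant and match the cost of a real storage defect, which is mainly a concern if that defect is mild.

On your supposition, I would expect the dSTING curves to fall earlier than the w1118 curves, with shorter median survival in both sexes and females probably outlasting males. Deaths will unfold over a few days, so 12-hour counts should resolve a substantial shift. Before assigning the whole gap to dSTING, confirm it with a genomic rescue or precise-excision control, and measure starting triglyceride to connect it to fat reserves.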